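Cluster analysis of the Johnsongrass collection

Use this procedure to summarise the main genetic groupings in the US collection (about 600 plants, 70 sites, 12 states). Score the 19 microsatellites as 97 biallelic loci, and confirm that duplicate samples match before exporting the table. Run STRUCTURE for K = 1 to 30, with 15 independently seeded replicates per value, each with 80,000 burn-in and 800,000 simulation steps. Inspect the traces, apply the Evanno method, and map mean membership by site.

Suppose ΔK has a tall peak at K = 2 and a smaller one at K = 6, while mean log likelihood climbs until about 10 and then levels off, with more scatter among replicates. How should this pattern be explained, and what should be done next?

If your map turned out to be misleading despite matching duplicates and stable traces, I would look first at the model's assumptions. Johnsongrass is tetraploid, often selfs and spreads by rhizomes, and your 97 scores come from only 19 microsatellites. Repeated genotypes and correlated scores can make local families look like populations, reproducibly in every run. That could well add some fine clusters and overstate confidence, but it is much less likely to create a broad division shared across many sites.

The ceiling of 30 might also seem restrictive with 70 sites. It would matter if likelihood were still rising near that limit, but yours levels off around 10. Sites can share ancestry, and ΔK depends only on neighbouring K values, so extending the search would not move these peaks.

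The likeliest explanation is hierarchical structure. ΔK picks out the sharpest change in fit and commonly favours the uppermost split, here two major groups. The peak at 6 suggests subdivisions within them, and the gains up to about 10 reflect weaker local structure. Beyond that, extra clusters are poorly determined and runs settle on different solutions.

Next, align cluster labels across replicates, map both K = 2 and K = 6, and check whether the six nest within the two. Rerun each major group separately, and compare the results with an ordination, keeping one copy of each repeated genotype per site. Report two main groups with about six finer ones if those persist, without claiming a single true K.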